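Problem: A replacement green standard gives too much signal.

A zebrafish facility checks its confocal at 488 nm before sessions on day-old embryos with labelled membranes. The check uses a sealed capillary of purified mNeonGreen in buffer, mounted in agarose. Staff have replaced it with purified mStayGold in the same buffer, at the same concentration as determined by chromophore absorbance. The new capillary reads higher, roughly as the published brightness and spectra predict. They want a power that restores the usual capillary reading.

Readings like these arise when a known concentration of mature fluorescent protein absorbs and re-emits light. Below saturation, the signal follows concentration, absorption at the laser wavelength, quantum yield and the fraction of emission collected.

Such predictions become unreliable when an embryo has to make the protein. With membrane-targeted, codon-optimised mRNA in day-old zebrafish, mStayGold is only about as bright as mNeonGreen, while StayGold-E138D and mBaoJin are dimmer. Power for those specimens has to come from reference-normalised measurements in embryos.

Here both samples are purified solutions matched by chromophore absorbance. No embryo is making or clearing the protein, so the published values apply and the higher reading is expected.

Lower the power in the ordinary way. For each protein, multiply the extinction coefficient at 488 nm by the quantum yield and the fraction of emission detected. Multiply the old power by the mNeonGreen value divided by the mStayGold value. Take one image to confirm the reading and check that no pixels are clipped. Record the setting as applying to the capillary check.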